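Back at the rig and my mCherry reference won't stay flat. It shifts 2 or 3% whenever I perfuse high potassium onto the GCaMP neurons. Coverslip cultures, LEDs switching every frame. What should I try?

First, repeat the high potassium with the blue LED off and everything else unchanged. If mCherry has been shifting upward in step with GCaMP, my best bet is GCaMP leaking into the red frames, and this test helps separate the two usual routes.

If the shift disappears, blue light is probably overlapping the red exposure, often because of a rolling shutter. Fire the LEDs only while all rows are exposing, or leave a dark gap of at least one sensor readout, typically 10 to 30 ms.

If it persists, the yellow LED may be exciting GCaMP. Lime and yellow phosphor LEDs emit some blue, and a dual-band filter set passes both that and the resulting green fluorescence. Put a single-band mCherry exciter directly in front of that LED. To confirm, try a red-only emitter, or stimulate a GCaMP-only coverslip and look for a response in the red frames. If those cells still show through a dual-band emitter, add a 450 nm longpass to that LED, since 565 nm phosphor LEDs have a peak near 425 nm that can get through even a single-band exciter. GCaMP responds only weakly to calcium under violet light, so that leak may add background without explaining your shift.

If mCherry falls, or the shift survives those changes, suspect swelling or focus movement. Switch between two reservoirs of normal saline: a shift there is mechanical, so match flow, temperature and bath level. Then draw a generous region around the whole soma. Swelling mostly redistributes fluorescence, so the background-subtracted total should be steadier than the central mean. Make sure the KCl replaces equimolar NaCl, though depolarized neurons swell somewhat even then. They also acidify, but mCherry is fairly insensitive to that.

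For data you already have, measure the green-into-red leak in GCaMP-only cells with the original filters and settings, and subtract that fraction in background-subtracted counts before taking ratios. If a small shift remains and your GCaMP responses are large, it changes the ratio by only 2 or 3%, so it is reasonable to report ΔF/F and use prestimulus mCherry to normalize for expression.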